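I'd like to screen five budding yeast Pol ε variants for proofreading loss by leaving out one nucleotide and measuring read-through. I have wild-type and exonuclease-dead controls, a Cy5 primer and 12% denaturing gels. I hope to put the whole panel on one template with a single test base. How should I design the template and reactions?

With one test position, every verdict will rest on a narrow class of mistakes. Should an intact enzyme leave that class uncorrected, a defective one will look no worse, and your screen will clear variants that it ought to catch.

Template C is the candidate for this. With dGTP omitted and the rest at 200 µM, human wild-type Pol ε can pass C as often as exonuclease-dead enzyme, mostly by adding an A that perhaps evades editing. Not every lab finds this, and yeast may differ.

So pilot your two controls on four templates, one for each base. Supply the three remaining dNTPs at 200 µM each, use a several-hundredfold excess of DNA, and sample every minute for four minutes. Then screen on whichever of A, G or T best separates the controls.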